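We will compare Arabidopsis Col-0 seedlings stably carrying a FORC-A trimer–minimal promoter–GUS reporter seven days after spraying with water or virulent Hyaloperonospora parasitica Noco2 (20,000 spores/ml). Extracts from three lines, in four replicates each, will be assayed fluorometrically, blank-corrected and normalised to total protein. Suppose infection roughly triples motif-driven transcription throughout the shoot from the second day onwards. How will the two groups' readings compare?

GUS activity per unit protein reflects accumulated enzyme, so we will read it as a running record of transcription over the preceding days. A week of infection could lower that reading if much of the shoot died and lost its enzyme. However, this pathogen is an obligate biotroph that feeds from living cells, and Col-0 does not mount hypersensitive cell death against Noco2. At seven days the seedlings should be sporulating, perhaps with some yellowing, but largely alive. Small dead patches would lose soluble protein along with GUS, so they would barely move the normalised value.

The higher transcription rate will have applied for about five days, during which growing seedlings make most of their tissue and reporter. Enzyme left from before induction and a little pathogen protein in the extracts may trim the ratio slightly. Absolute activities will vary with insertion site, so each line will be compared with its own water control.

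Infected seedlings should read clearly higher in all three lines, at roughly two to three times their controls.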